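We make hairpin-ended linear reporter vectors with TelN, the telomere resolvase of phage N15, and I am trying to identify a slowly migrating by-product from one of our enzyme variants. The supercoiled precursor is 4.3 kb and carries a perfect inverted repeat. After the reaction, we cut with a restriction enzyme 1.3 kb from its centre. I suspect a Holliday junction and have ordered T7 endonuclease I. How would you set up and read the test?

Allow for a positive result that consists mostly of 3.0 and 1.3 kb fragments. With hyperactive mutants of the related resolvase TelA, junctions at perfect inverted repeats are digested mainly to single arms, as if all four strands were severed, even in a mild reaction. That evidence is qualitative and confined to one system in one lab, so for TelN it is a possibility to test.

Excise each slow species separately to remove the precursor and normal products. Digest half, starting with 3 units for 10 minutes at 30 °C, and incubate the rest without nuclease. Run both on a native gel beside digested, unreacted linear precursor.

Mark the two arm positions, then the conventional two-arm positions at 4.3, 6.0 and 2.6 kb. Looking only for the latter could make you dismiss a real junction, especially since single arms match your normal TelN products in size. If the untreated half stays slow and the precursor stays whole, either pattern is consistent with a junction. Should you see only arms, reduce the enzyme and take early samples to look for two-arm products.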